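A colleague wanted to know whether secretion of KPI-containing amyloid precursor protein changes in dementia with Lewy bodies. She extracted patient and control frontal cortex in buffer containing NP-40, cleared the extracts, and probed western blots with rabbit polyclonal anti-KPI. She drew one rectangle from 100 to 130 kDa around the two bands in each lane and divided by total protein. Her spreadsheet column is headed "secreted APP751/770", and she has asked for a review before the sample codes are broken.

These values could count the wrong protein and then attribute it to the wrong process. Anti-KPI can detect a cortical band near 100 kDa that antibodies to the cleaved ends of sAPPα and sAPPβ do not recognise. It may be immature APP or APLP2, and including it could mask or mimic a disease effect. Even the upper band can contain full-length APP, because cleavage removes only about 5–10 kDa and glycosylation also alters migration. She should revise the analysis as follows.

1. Treat the NP-40 extracts as containing full-length APP, however hard they were spun. A detergent-free, high-speed supernatant would favour secreted forms, but would still need checking with an antibody to APP's intracellular C-terminus.

2. Run pooled extract on a 7.5% gel, and detect rabbit anti-KPI and mouse cleavage-specific anti-sAPPα in separate fluorescence channels. Use parallel lanes for a rabbit anti-sAPPβ. If extract is scarce, co-probe the existing membranes.

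3. Note the ladder position of the KPI band that overlaps the upper sAPPα band. Lying near the lower sAPPα band proves nothing, since that comes from APP695, which has no KPI domain.

4. Replace the rectangle with a tight, fixed-size box on the upper band alone. Set its bottom edge at the intensity minimum between the bands, take background away from both, and confirm the overlap on each co-probed membrane.

5. Record the lower band separately as unidentified. While still blinded, settle how to handle lanes where the bands merge.

6. Normalise as before and rename the column "APP-KPI immunoreactivity". Claim increased secretion only if the upper band seen with a cleavage-specific antibody also rises.

The extra band has been described with just one antiserum in a few extracts, and its share of the signal is unknown. Her separate measurements will show how much it matters here.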